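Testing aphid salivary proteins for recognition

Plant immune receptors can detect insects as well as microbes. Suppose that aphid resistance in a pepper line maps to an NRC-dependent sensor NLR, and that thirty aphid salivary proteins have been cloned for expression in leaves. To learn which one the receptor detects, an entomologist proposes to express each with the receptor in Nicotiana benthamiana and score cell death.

Death indicates recognition only if the receptor is otherwise silent. A pepper sensor may switch on the host's NRC helpers unprompted, and lowering its expression may not help. If the sensor alone kills wild-type but not nrc2/3/4 leaves, run the assay in that knockout, supplying sensor, salivary protein and a pepper NRC in each spot. Choose this NRC beforehand in the knockout, because pepper helpers can misfire too. It must leave tissue healthy both alone and with the sensor, while giving death with an established compatible sensor and effector.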